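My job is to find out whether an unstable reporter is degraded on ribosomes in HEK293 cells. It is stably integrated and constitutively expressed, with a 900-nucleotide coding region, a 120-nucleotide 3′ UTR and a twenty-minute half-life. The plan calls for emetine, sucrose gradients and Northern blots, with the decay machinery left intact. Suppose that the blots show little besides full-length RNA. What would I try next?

The obvious worry is that fragments would run too close to the intact message, but that is chiefly a problem of long UTRs, and mine is only 120 nucleotides.

What bothers me more is that I'd be hunting for half-dismantled molecules while fresh ones keep arriving. Wherever that happens, and dismantling is quick, a snapshot mostly shows molecules waiting their turn. My promoter supplies the arrivals, and emetine only holds the ribosomes in place. So I could get an almost clean full-length band and wrongly decide that decay happens elsewhere. Loading more would just darken everything in proportion.

I should cut the supply, then: block transcription for roughly one half-life, and only afterwards arrest the ribosomes. The full-length fraction remaining is about 2^(−t/half-life), so twenty minutes leaves me half, whereas eighty would leave about 6%. I can afford half, and I needn't touch the nucleases or the construct.

I'll start with actinomycin D at 5 µg/mL, add emetine to 100 µg/mL twenty minutes later without changing the medium, and harvest ten minutes after that. The approach rests mainly on one reporter in fly cells, so I need to check it here. I'll include a ten-minute interval and emetine alone, and see whether actinomycin D disturbs the polysome trace. Then I'll probe both ends of the coding region and keep the condition with the best ratio of 3′-only polysomal fragments to intact RNA, provided that the signal is adequate.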